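A malaria researcher would naturally assume that once a standard marker has leaked from chemically opened parasites, the other free-floating proteins have gone too. Some, however, need a much higher drug dose to escape. Nobody knows why, but at the lower dose they seem to be locked inside internal compartments.

Biochemists can be similarly misled by CORVET, a protein assembly that links membranes. Offered artificial membranes that satisfy its less fussy cousin HOPS, it seems idle, because it needs far more of one lipid. In both cases, a test fitted to the easy subject turns "less" into "not at all".

Now try a problem from genetics.

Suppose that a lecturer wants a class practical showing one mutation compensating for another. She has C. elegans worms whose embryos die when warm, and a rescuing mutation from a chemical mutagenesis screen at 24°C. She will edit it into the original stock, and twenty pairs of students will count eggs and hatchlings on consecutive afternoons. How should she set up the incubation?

She too has a ready-made setting, established on a different subject, and anything that narrowly misses its threshold will look incapable. The worm from the screen is her HOPS, or her leaky marker. It survived with a whole collection of mutations, some of which may have helped. Her edited worms get only one, so the class might count dead eggs at 24°C and conclude that it does nothing.

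The biochemical cases need several times more of an ingredient, whereas worms can need only a tiny easing of the heat. A real suppressor that barely works alone at the screening temperature can work clearly half a degree lower, though the margin must be found for each strain.

Before term, she should test the original stock at 24, 23.5 and 23°C, continuing downward if necessary until survivors appear. She should then divide the class among those temperatures, checked beside the plates, and have every pair compare hatching in the original stock, the screen's survivor and the edited strain.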